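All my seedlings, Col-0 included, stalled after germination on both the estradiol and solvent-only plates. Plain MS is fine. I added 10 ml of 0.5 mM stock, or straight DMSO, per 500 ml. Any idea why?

It's almost certainly the DMSO. Adding 10 ml per 500 ml gives 2%, enough to stall Arabidopsis seedlings, and it is what both failing sets of plates share. Aim for 0.1% or less.

Your final 10 µM estradiol is a standard dose, so you just need a stronger stock. Make it 20 mM (5.4 mg of β-estradiol per ml of DMSO) and add 250 µl per 500 ml, giving 0.05% DMSO. Give the control plates the same volume of solvent. Add both once the agar has cooled to about 55 °C, use the plates fresh, and keep stock aliquots dark at −20 °C.

Sow new seed, since the stalled seedlings won't be comparable even if they recover, and include plain MS again. Col-0 should look alike on all three media after a week. If it still stalls on solvent alone, try a fresh bottle of DMSO or make a 10 mM stock in ethanol.

If only your transgenic lines stall, and only on estradiol, that is probably a real effect of induction. In that case, grow them on plain MS for five days before transferring them. Sowing on sterile nylon mesh lets you move them all at once without damaging the roots.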